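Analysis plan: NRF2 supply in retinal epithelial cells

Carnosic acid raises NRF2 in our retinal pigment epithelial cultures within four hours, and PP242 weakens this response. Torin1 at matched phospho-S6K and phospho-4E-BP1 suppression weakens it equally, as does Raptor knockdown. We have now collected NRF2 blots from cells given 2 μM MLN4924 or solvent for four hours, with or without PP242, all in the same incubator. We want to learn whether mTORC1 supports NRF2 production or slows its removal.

Attributing a PP242 effect to mTOR is unsafe when independent ways of inhibiting mTOR are untested or leave induction intact. The latter can happen in HEK293T cells and suggests an off-target action, although results vary between laboratories and each system needs its own check. Here, Torin1 and Raptor knockdown already reproduce the effect. We will therefore accept mTORC1 involvement and proceed to the mechanism.

1. Normalize each NRF2 band to total protein, using exposures within the linear range.

2. For each independent experiment, calculate accumulation as NRF2 with MLN4924 minus NRF2 with solvent, separately for PP242 and vehicle.

3. Compare these two accumulations with a paired test, and report the mean difference with its confidence interval.

MLN4924 shuts down cullin-dependent NRF2 degradation, so the buildup mainly reflects production. Smaller accumulation under PP242 will favor reduced synthesis, and we will then measure NRF2 mRNA to help distinguish transcript supply from translation. Normal accumulation will argue against reduced synthesis and direct us toward turnover.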